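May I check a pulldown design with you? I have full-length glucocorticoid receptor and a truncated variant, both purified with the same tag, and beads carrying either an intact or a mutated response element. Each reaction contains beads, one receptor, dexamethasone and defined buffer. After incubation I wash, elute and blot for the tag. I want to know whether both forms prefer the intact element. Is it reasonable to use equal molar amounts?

Most people would start with matched molar inputs, and here that is right. Separately optimized inputs matter when DNA-bound receptor must capture coactivators from nuclear extract, because extra receptor can reduce their recovery. Your reactions contain no extract or coactivator, and you measure the receptor itself, so that concern does not apply. Use equal moles below DNA saturation, with identical DNA amounts and washes, and include beads without DNA. Subtract that background, express bound receptor as a fraction of input within the blot's linear range, and compare the two elements across independent repeats.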